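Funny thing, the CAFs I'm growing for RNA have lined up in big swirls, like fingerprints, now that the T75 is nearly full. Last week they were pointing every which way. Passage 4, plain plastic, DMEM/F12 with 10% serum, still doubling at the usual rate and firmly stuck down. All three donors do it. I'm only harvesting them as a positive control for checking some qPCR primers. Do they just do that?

Yes, they just do that. Fibroblasts, including CAFs, are long, thin cells that point in any direction while they have room, then line up with their neighbours as they get crowded. Those local patches of alignment meet and curve around each other, giving you the fingerprint pattern. With all three donors growing normally and staying attached, there's nothing to fix.

They're fine as a positive control for your primers. Confluence can shift the expression of some genes, particularly proliferation markers and, to a degree, ACTA2 and the collagens, but the usual fibroblast transcripts will still be easy to detect. Matching density only becomes important if you later compare expression between donors or treatments.

I'd harvest in the next day or two, since very overgrown fibroblasts can peel off as a sheet. Remove the medium, rinse once with PBS and lyse directly in the flask with the volume your kit recommends. Scrape and homogenise well, because dense cultures make a viscous lysate. A nearly full T75 should give you plenty of RNA, and the lysate will keep at -80°C if you can't extract that day.

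Include a DNase step and a no-RT control so that genomic DNA can't pass for a working primer pair. Pooling cDNA from the three donors also gives you a handy stock for dilution curves.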